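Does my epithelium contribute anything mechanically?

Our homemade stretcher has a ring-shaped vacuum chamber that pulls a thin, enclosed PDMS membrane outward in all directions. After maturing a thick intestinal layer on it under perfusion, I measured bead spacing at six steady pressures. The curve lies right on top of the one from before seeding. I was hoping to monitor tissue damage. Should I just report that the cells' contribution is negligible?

Calling it negligible would overlook damping. A layer that adds almost no stiffness can still make the membrane spring back tens of percent more slowly.

Dump the vacuum from a steady 10% stretch and capture at least five seconds at ten frames per second or faster. Ignoring the immediate snap, fit bead strain with ε_rest + A·exp(−t/τ). Remove the cells with trypsin and repeat, leaving the air lines untouched. The excess τ is your integrity signal, and should shrink with injury.

Reports disagree, so check that this excess beats replicate variation on your stretcher.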